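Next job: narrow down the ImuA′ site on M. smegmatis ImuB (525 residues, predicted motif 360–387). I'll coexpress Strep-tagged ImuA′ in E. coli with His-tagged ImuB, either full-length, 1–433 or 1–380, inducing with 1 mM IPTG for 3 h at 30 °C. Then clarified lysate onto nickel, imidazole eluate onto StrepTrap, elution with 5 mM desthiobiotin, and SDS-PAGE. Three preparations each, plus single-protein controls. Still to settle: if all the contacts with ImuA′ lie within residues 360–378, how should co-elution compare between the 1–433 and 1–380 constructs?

Both truncations retain residues 360–378, so under your assumption they offer ImuA′ the same contacts. The question is whether cutting at 380 could spoil binding indirectly.

One possibility is that the shorter protein misfolds or aggregates, making damage look like a missing site. For that to change the result, residues 381–433 would have to be important for solubility or for holding the motif in shape. Both constructs keep the polymerase-like core intact, and the cuts fall in the C-terminal extension, where a short interaction motif is likely to take its shape largely from its partner. A difference in yield is plausible, but wholesale misfolding is less so. Your single-protein controls and nickel eluates will show whether a comparable amount of soluble ImuB reaches the second column.

The other concern is that 1–380 leaves only two residues beyond the last contact. A frayed end could weaken binding, and two successive columns select against complexes that dissociate quickly. However, it would take a substantial loss of affinity to strip the complex, and with every contact retained and both partners overexpressed together, a modest reduction is likelier than disappearance.

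You should therefore expect both 1–433 and 1–380 to co-elute with ImuA′ in the desthiobiotin fractions, at broadly similar molar ratios and much like full-length ImuB. The 1–380 band will run roughly 5–6 kDa lower and may stain slightly less for the same molar amount, so compare its ratio to ImuA′ as well as its recovery from the soluble input. Neither protein alone should come through both columns appreciably. That outcome would show that residues beyond 380 are dispensable for the interaction. If soluble, well-behaved 1–380 instead lost ImuA′, it would suggest that residues 381–433, most likely 381–387, supply contacts or structural support.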